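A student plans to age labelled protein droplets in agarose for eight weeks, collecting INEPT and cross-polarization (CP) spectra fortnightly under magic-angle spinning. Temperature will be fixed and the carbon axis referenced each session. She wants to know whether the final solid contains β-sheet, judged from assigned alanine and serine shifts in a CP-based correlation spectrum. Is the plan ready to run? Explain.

Model answer: Ageing can alter how efficiently material is detected, which misleads whenever signal is read as quantity. Similarly, sequencing DNA contacts overcounts the inactive X chromosome, possibly because its folding affects their recovery.

In droplets, INEPT can strengthen and sharpen despite accumulated solid, even after CP plateaus, probably through faster tumbling of the remaining liquid protein. Findings differ between laboratories, so anyone estimating populations should check the two curves separately.

This student, however, is reading peak positions in the solid. Her INEPT signal may well rise, but faster tumbling in the liquid cannot move the rigid protein's resonances. She should proceed as planned, comparing her shifts with random-coil values and looking for the lower Cα and higher Cβ shifts typical of β-sheet.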